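Below its threshold, something perfectly able to respond looks like something that can't. That seems to connect today's reading.

Malaria researchers use a drug to let detergent wash out the parasite's cytosol. A dose that clears the standard marker, aldolase, can leave other cytosolic proteins behind, so they appear to live in organelles. Nobody knows why they escape differently.

In flow cytometry, staining that works for human LRRK2 protein can fail to distinguish normal mouse cells from knockouts, probably because mice have less of it. Both procedures are proved on an obliging target, then trusted on a reluctant one.

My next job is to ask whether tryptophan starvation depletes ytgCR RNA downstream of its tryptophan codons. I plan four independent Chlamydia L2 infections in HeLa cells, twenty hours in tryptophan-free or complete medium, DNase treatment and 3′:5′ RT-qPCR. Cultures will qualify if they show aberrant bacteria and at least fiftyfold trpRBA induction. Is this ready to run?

My acceptance criteria also come from responses other than the one I'm after, and could be met well before it begins. Induction and morphology are my aldolase, or my human cells. Downstream depletion, or polarity, is what I'd wrongly record as absent. Since my problem is treatment strength, I should borrow the malaria remedy of pushing harder and using a control that resembles the target.

The plan needs changing. Tryptophan-free medium can satisfy both criteria without polarizing ytgCR, probably because too much charged tRNA remains. I'll add 120 µM indolmycin in that medium from 8 to 28 hours, give the medium-only wells vehicle, and confirm with titrated interferon-gamma. Treatments will now qualify by a known polarity response, a lower ytgD:ytgA than in complete medium.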